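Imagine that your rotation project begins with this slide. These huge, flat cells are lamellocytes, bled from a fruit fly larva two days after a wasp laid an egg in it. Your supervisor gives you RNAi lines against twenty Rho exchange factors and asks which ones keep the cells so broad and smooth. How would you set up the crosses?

Cross those lines to Tep4-Gal4. You may know it as a progenitor driver, but it works in lamellocytes too, removing protein there while sparing the plasmatocytes next door. The tempting choice, atilla-Gal4, starts later and is weaker, so you risk missing real hits.

Then include Rac2, Cdc42 or frl RNAi, and look for star-shaped cells as proof that your screen works. Don't rely on WAVE or Arp2/3, whose knockdown leaves lamellocytes looking normal. Depletion has been verified for very few proteins, so stain for yours before you believe a negative.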